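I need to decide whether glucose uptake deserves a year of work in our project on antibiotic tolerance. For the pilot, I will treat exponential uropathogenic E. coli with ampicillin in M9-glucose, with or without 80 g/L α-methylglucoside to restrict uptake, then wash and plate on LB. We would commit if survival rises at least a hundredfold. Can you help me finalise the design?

Comparing colony counts assumes equal recovery in both arms, and in at least one uropathogenic strain these exact conditions break that assumption. Plates miss most survivors without the additive but agree with imaging when it is present. A fewfold benefit by imaging becomes several hundredfold on agar, enough to pass your threshold falsely.

Base the decision on most probable number counts instead:

1. Wash samples from both arms before and after treatment.
2. Carry 50 µL into 450 µL through three replicate dilution series, using each arm's medium minus ampicillin.
3. Limit evaporation and allow several hours plus about 28 doublings at that arm's growth rate.
4. Estimate counts from an MPN table, calculate each surviving fraction, and take their ratio.

Errors of about fivefold will obscure a small benefit, so repeat with independent cultures and image regrowth if you have microfluidics. The additive also contributes about 0.4 M solute, so any protection could be osmotic. Commit the year only if the hundredfold effect holds in liquid and an osmotic control does not explain it.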